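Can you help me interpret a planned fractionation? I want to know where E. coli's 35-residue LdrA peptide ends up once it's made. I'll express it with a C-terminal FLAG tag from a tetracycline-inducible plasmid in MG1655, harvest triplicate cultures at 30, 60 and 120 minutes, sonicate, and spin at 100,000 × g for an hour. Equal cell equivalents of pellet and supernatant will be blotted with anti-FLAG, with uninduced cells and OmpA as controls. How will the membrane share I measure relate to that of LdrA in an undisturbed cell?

I picture the peptide leaving the ribosome as little more than one hydrophobic helix with a positively charged tail. It has no comfortable home in water, and the inner membrane is a fraction of a micrometre away, so it should arrive long before the first harvest. Would FLAG change that? Eight mostly acidic residues are a sizeable addition and could alter toxicity or orientation. To change this measurement, though, they would have to keep the whole helix out of the bilayer. They sit beyond an already charged end and leave the hydrophobic stretch intact, so I think that unlikely. Even a less toxic version should remain membrane-bound.

Over the next 30 to 120 minutes, the cell probably loses energy and stops growing. It is no longer undisturbed, but the peptide already in its membrane is held by hydrophobicity, which needs no ATP. For the same reason, chilling, harvesting and sonication should leave it in place. It rides into vesicles, most of which sediment in an hour at 100,000 × g. A few very small ones may remain in the supernatant.

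My remaining concern is that overproduced peptide could aggregate and pellet alongside membranes and unbroken cells. That would mislead only if much of the native peptide were really soluble, which its hydrophobicity argues against, and active LdrA also tends to curtail its own synthesis. Still, pelleting alone does not prove insertion. A brief low-speed clearing spin would remove intact cells and large aggregates, and flotation would settle the matter if much signal were lost there.

I expect most of the FLAG signal to pellet with OmpA at all three times, giving a fair approximation of the high membrane share of native LdrA. I would trust the 30-minute sample most, and read it as membrane association, since this spin does not separate inner from outer membrane.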